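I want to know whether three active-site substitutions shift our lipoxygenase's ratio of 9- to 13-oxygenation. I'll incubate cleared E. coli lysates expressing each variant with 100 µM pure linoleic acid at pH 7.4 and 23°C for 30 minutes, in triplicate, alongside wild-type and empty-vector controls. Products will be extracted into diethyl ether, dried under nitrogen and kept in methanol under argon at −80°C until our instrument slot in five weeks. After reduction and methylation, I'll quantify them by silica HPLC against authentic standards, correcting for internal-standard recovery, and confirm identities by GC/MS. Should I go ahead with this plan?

My readout is a ratio of two very similar isomers, so a loss matters mainly if it favors one or converts it into the other. In the lysate, some hydroperoxide may be reduced by thiols or peroxidases, but the oxygen stays on the same carbon, and I reduce everything to those hydroxides anyway. E. coli should have no plant-type lyase or allene oxide synthase to consume one isomer selectively. Iron or the lipoxygenase itself could divert a little into ketodienes or epoxy alcohols, though I doubt that 30 minutes under these mild conditions would distort the ratio much. Air-saturated buffer holds more than twice the oxygen needed for 100 µM substrate, so anaerobic side reactions are unlikely.

Ether should recover the two isomers about equally even if extraction is incomplete, and neither will evaporate under nitrogen. Leftover linoleic acid comes along and could autoxidize to an even mixture of 9- and 13-products, making a weak variant look less specific. However, the empty-vector samples carry at least as much unused substrate through the same handling, so I will see that background.

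The five-week wait gave me the most pause, because unreduced hydroperoxides can rearrange between the 9 and 13 positions. That requires radical chemistry, which should be very slow in dilute methanol solution at −80°C, and argon limits fresh oxidation. Reducing before storage would therefore probably gain me little, and appreciable scrambling would show as lost specificity in the wild type stored alongside. After reduction and methylation, the isomers separate on silica and have nearly identical diene absorbance, with standards and GC/MS securing the assignments.

I see no likely route to a false shift that my existing controls would miss, so I'll go ahead as planned.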